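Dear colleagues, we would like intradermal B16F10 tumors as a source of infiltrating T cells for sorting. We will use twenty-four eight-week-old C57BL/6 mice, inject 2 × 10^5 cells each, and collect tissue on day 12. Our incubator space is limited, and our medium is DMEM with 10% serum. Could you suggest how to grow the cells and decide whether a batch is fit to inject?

Rejection of the graft is the first concern people raise, but B16F10 comes from C57BL/6 mice, so your hosts are matched.

What remains open is how the cells will live before they are put to work. An organism can emerge from one environment fully alive, yet less able to cope with the next. After a short stay in phosphate-buffered saline, for example, viable Pseudomonas aeruginosa can form far fewer colonies on a rich selective agar that it usually tolerates, for unknown reasons.

With little shelf space, you will be tempted to fill each dish. B16F10 cells treated that way darken, become dendritic and form tumors less well, probably by shifting toward a slower, differentiated state. You could reach your sorting day with too little tissue.

Please keep every passage below 80% confluence, roughly 6 × 10^6 cells per 10 cm dish. A seeding of 1.5 × 10^6 can get there within a day, so check daily and borrow space if necessary. Look at the pellet after each spin. Gray to white is good, although it may seem wrong for a melanoma. Require 95% viability as well, but never let that figure excuse a black pellet. Discard that culture and thaw afresh.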